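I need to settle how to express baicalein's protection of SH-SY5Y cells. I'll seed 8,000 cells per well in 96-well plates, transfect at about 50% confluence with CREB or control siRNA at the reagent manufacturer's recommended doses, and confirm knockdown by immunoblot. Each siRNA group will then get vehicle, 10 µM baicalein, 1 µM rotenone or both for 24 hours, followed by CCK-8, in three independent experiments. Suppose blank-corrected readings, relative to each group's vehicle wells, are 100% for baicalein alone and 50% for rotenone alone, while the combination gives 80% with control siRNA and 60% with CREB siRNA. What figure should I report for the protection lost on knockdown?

Protection is best measured against the injury available to be reversed. Rotenone lowers the signal by 50 percentage points in both groups. Baicalein restores 30 points with control siRNA, or 60% of the deficit, and 10 points with CREB siRNA, or 20%.

Transfection toxicity could matter if it were mistaken for lost protection. However, both groups are transfected, and each is normalised to its own vehicle wells, so a baseline loss of, say, 15% divides out. To explain the 20-point gap, toxicity would have to act selectively in the CREB knockdown wells receiving both compounds. Rotenone alone gives 50% in both groups and baicalein alone gives 100%, so there is no sign that knockdown makes the cells generally more fragile.

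The assay could also distort the ratio if it saturated or responded directly to baicalein, which is a reducing flavonoid. With SH-SY5Y doubling roughly every one to two days, 8,000 cells should become a few tens of thousands at most, normally workable for CCK-8 with a suitable development time. The readings of 50–80% also sit well clear of the blank and below the vehicle signal. Direct dye reduction would need to contribute tens of points to mimic the rescue, yet baicalein alone adds nothing, and a chemical contribution would not be expected to depend on the siRNA.

The figure to report is that CREB knockdown removed about 67% of baicalein's protection, calculated as (30 − 10)/30. It should be accompanied by the underlying values: rescue fell from 30 to 10 percentage points, equivalent to a fall from 60% to 20% of the rotenone-induced loss in CCK-8 signal. The remaining third need not be independent of CREB, since knockdown is rarely complete.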